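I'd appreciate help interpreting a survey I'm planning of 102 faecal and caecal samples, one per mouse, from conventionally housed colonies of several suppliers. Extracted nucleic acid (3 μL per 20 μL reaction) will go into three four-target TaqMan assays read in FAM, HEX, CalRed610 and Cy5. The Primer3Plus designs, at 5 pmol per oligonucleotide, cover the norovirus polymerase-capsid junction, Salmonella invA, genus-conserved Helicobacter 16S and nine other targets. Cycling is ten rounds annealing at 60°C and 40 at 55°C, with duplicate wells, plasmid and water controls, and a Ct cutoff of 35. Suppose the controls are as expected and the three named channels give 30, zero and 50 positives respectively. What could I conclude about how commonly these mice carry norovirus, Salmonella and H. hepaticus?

The obvious reading is that about 29% of these mice carry norovirus, none carry Salmonella and 49% carry H. hepaticus.

What could undo it is amplification of something other than the organism you have in mind. Plasmid and water controls cannot exclude that, because neither contains the mixed nucleic acid of a mouse gut. Accidental cross-reaction among the pooled oligonucleotides is an unlikely source of dozens of positives, though. Even at 55°C, a TaqMan signal generally needs two primers and a probe to bind the same short stretch of template. The norovirus junction is a distinctive target, and invA has produced no positives to explain.

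Helicobacter is different, because no mispriming is needed. A genus-conserved 16S assay is designed to detect H. bilis, H. typhlonius, H. rodentium, H. ganmani and their relatives along with H. hepaticus. These species are common in conventional colonies, often as mixed infections, and they will give normal curves in agreeing duplicates. Anywhere from none to all of your 50 positives could contain H. hepaticus. To find out, retest those extracts with a species-specific assay and sequence a few products. Sequencing only the genus amplicon could miss H. hepaticus in a mixture.

The norovirus reading therefore holds, assuming your protocol includes reverse transcription: 29% were positive, with a rough 95% interval of 21 to 39%. Salmonella was not detected, which puts detectable shedding below roughly 3%, provided the extracts were not inhibitory. Both ranges treat mice as independent and will be wider if many share cages or colonies, so give results by supplier too. The third result should be reported as 49% positive for Helicobacter species, with the prevalence of H. hepaticus still unknown.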